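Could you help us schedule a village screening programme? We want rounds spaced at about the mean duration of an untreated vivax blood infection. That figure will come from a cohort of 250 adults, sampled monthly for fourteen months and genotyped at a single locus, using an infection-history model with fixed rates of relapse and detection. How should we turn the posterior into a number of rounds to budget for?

Before doing that arithmetic, ask how the cohort will tell you that an episode has ended. If a fresh episode can be identical to the last, and nobody is watching between visits, the break has to be inferred. A method that inserts too many breaks shortens every timescale built on them.

A vivax relapse can match the earlier infection at your one locus, and this family of models does tend to chop sustained infections into brief ones linked by relapses. Your rule would then call for rounds closer together than you intend. If infections lasting 90 days were read as lasting 30, you would budget for twelve rounds a year where the rule needs four. Those numbers are only an illustration, so don't use them as a correction factor.

Treat the fitted duration as a probable lower bound, and the resulting number of rounds as the expensive end of the range. Don't schedule from the fitted time to relapse instead, because that runs short too. Generate artificial monthly cohorts with various detectabilities, relapse rates and duration distributions, including means several times your estimate, and analyse them with your existing priors. Keep every true mean that yields a result resembling yours, and cost the programme across that whole range.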